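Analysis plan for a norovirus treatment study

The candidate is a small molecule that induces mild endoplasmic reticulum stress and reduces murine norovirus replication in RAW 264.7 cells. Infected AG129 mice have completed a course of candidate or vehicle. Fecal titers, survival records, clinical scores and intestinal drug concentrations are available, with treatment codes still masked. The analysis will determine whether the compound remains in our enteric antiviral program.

The candidate acts on the host, and this host lacks type I and II interferon receptors. An ER stress mechanism does not rule out a need for interferon, so even a useful compound could show no benefit here. A negative result will not trigger termination until steps 1 to 3 are complete.

1. Before unmasking, we will compare candidate and vehicle in infected bone marrow-derived macrophages from AG129 and wild-type mice. Culture conditions will be matched, concentrations will be nontoxic, and readouts will be viral RNA and infectious titer.

2. The effect will be log10(vehicle titer / treated titer) within each genotype, allowing for unequal baseline replication. We will model log titer with genotype, treatment and their interaction, and test the interaction. Wild-type vehicle titers must be high enough to reveal inhibition.

3. Activity confined to wild-type cells will make an animal failure inconclusive and suspend the decision. Activity in both genotypes will support a negative verdict, provided intestinal exposure was adequate. Inactivity in both will suggest an effect particular to the screening cells.

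4. Any genotype difference will be checked by receptor blockade or with knockouts on a matched background. Strain background could also explain it, and existing support for interferon dependence is sparse.

5. An inconclusive candidate will be evaluated in immunocompetent mice, which murine norovirus infects naturally, with viral load as the endpoint.

6. Mechanism will be examined with vehicle, candidate, the ER stress reliever 4-phenylbutyrate, and the combination. The reliever-only arm is required because any protection it provides could conceal reversal.

Survival will be compared by log-rank test, and a slightly lower median alone will not be called harm. Demonstrated toxicity or significantly aggravated disease will weigh against the compound regardless of the macrophage findings. A classification of unresolved in vivo will authorize additional experiments only.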